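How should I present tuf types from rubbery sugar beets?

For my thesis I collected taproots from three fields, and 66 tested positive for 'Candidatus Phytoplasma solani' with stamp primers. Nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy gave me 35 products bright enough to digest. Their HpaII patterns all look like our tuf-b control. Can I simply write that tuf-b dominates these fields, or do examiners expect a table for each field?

You cannot claim that yet, because 31 infections are untyped and tuf-d passes for tuf-b with HpaII. Losing about half is unsurprising with those primers in beet.

Go back to the 31 extracts and run fusAF1/tufBR1, then a semi-nested fusAF2/tufBR1 reaction, which will probably rescue most. Cut both old and new products with TaiI (65°C) and HpaII (37°C) in separate tubes. Compare them with tuf-a, tuf-b and tuf-d controls from the corresponding primer system. Then tabulate types by field, stating how many each system resolved and how many remain untyped.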